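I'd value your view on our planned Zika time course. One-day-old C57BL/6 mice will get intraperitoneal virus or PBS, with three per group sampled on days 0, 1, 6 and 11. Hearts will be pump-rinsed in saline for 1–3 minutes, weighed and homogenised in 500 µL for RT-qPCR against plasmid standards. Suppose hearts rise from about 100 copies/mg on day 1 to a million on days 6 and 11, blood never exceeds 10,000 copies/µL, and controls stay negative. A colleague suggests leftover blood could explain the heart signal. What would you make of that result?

If I wrongly concluded that the heart was infected, what would my controls have missed? PBS animals cannot reveal carryover of viraemic blood, and a brief rinse will leave some behind, so I need to put a number on it.

A milligram of heart occupies about one microlitre. Allowing roughly 10% residual blood at the maximum of 10,000 copies/µL gives 1,000 copies/mg, a thousandth of the late signal. Even a sample made entirely of blood would give only about 10,000 copies/mg. To reach a million, I would need 100 µL of blood in every milligram of tissue. Differences in extraction efficiency are very unlikely to bridge that gap. Blood could, however, explain the 100 copies/mg on day 1.

I also wonder about leftover inoculum, but that fits poorly with a 10,000-fold rise that persists to day 11.

I would therefore read days 6 and 11 as real accumulation of viral RNA in heart tissue, strongly supporting cardiac infection, and leave day 1 uninterpreted. Leftover blood does not explain the late result. Identifying the infected cells or demonstrating infectious virus would require tissue staining or a plaque assay.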